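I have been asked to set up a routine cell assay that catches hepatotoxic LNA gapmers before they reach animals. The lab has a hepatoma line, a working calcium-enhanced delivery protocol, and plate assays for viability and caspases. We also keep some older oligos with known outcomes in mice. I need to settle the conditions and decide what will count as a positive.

Simply adding calcium to our growth medium is tempting, but it invites false negatives. With glucose available, hepatoma cells can cover for injured mitochondria through glycolysis, so even a well-delivered toxic gapmer may do little. I need them to depend on respiration.

I will therefore dose in glucose-free DMEM supplemented with 10 mM galactose, 10% FBS and an extra 9 mM CaCl₂, keeping a glucose counterpart for comparison. Titrations will reach 2–3 µM and include known toxic and tolerated oligos. A pilot spanning two to five days will show when those controls differ most. Since the sugar affects growth, each background-corrected reading gets divided by the untreated value from its own medium.

Provided untreated galactose cells remain healthy and the controls diverge, a positive is a concentration-dependent fall in viability or rise in caspases in galactose, beyond limits set from the controls. Quiet glucose wells do not overrule it.

Predictive accuracy has not been established for gapmers, so I will test our older oligos before anyone relies on a negative.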